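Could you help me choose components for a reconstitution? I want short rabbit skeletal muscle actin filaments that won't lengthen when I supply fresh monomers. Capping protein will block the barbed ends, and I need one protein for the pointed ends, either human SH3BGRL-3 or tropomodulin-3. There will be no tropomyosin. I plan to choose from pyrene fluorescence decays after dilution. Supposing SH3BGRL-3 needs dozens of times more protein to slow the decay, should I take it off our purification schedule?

Keep it on the schedule, because your design depends on stopping subunit addition. On purified skeletal muscle actin, SH3BGRL-3 does that at a concentration about two orders of magnitude below what it needs to slow subunit loss. Tropomodulin-3 needs similar amounts for both jobs, so it wins your dilution test despite being the less potent growth inhibitor.

Make seeds from 0.8 µM filamentous actin and 8 nM capping protein. Incubate them with SH3BGRL-3 to give final doses of zero, 1/100, 1/10 and 1 times the concentration that inhibits decay half-maximally. Set up 0.2 µM tropomodulin-3 as a positive control. Then add 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and compare the initial fluorescence slopes. If even the control fails to inhibit, check that the barbed ends are capped.

When the low doses suppress growth strongly, titrate both proteins from low nanomolar upward and divide each rate by the rate without test protein. Record the growth and decay midpoints separately, and choose your protein and its working dose from the growth curves.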